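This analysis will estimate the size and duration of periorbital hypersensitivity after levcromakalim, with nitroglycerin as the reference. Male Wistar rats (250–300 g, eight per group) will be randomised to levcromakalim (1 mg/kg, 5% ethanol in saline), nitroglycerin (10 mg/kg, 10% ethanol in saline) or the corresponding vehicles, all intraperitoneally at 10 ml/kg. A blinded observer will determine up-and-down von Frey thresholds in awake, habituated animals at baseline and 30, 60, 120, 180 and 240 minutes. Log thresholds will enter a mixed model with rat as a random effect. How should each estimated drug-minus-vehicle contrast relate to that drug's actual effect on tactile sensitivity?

Let's imagine that we finish with the wrong size or duration, although baselines were balanced and both vehicle curves looked flat. What could those controls have missed? The main candidate is ethanol, which can dull withdrawal, sedate or irritate the peritoneum. At 10 ml/kg, we are giving about 0.4 g/kg with levcromakalim and 0.8 g/kg with nitroglycerin. Each drug has its own matched vehicle, so any additive shift in log threshold cancels in the contrast.

What survives subtraction is an interaction, in which ethanol suppresses sensitised responses while leaving normal ones alone. To change our answer, it would have to erase a substantial part of the threshold drop. Clear analgesia and sedation in rats generally need roughly 1–2 g/kg, and rats clear roughly 0.3 g/kg per hour. We might therefore see slight early blunting in the nitroglycerin arm, but little with levcromakalim or at later readings.

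We could also be misled if vehicle animals sat at the top filament, hiding an ethanol effect and compressing the contrast. That would show in the raw data as repeated cut-off values, and nothing here suggests an unsuitable filament range.

So we should expect each contrast to track that drug's actual effect in direction, approximate size and time course. With a treatment-by-time term, hypersensitivity will appear as a negative log difference, which back-transforms to a drug-to-vehicle threshold ratio below one. Duration is resolved only to our sampling intervals, so an effect still present at 240 minutes lasts at least four hours.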